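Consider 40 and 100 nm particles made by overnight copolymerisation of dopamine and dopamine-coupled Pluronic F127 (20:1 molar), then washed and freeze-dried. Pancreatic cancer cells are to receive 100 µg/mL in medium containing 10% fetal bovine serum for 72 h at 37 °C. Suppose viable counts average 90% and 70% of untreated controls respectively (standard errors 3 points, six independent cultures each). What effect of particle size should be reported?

The smaller particles reduce viable counts by 10% and the larger by 30%. The 20-point difference has a standard error of √(3² + 3²), or about 4.2 points, giving a 95% confidence interval of roughly 11 to 29 points. Chance is an unlikely explanation.

Would the cells still encounter two distinct sizes in medium? To erase the contrast, salts or serum would have to cause substantial clumping. These particles, however, have F127 covalently built in, and its hydrated poly(ethylene oxide) chains keep them apart by steric repulsion, which persists at physiological salt concentrations. The same chains limit protein adsorption. Any remaining coat would add roughly a few nanometres to both preparations, far short of closing a 60 nm gap, so the size comparison stands.

Report that, at 100 µg/mL for 72 h, the 100 nm particles reduce viable cell number more than the 40 nm particles do, leaving 70% versus 90% of control, a difference of 20 percentage points (p ≈ 0.001).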